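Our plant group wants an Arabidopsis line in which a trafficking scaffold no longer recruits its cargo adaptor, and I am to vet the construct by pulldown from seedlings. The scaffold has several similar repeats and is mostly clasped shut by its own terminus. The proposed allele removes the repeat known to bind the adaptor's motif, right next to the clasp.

This allele could do the opposite of what we want. Wild-type may recover little adaptor because its repeats are covered, and loosening the clasp could reveal more binding than the missing repeat supplied. I favour increased recovery, although evidence for this behaviour is thin and I must check it here. I will compare adaptor per captured bait in at least three experiments, include tag alone, and test the other repeats as fragments. For a line that really lacks the interaction, I will propose deleting the adaptor's motif, which should disable binding at every repeat.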